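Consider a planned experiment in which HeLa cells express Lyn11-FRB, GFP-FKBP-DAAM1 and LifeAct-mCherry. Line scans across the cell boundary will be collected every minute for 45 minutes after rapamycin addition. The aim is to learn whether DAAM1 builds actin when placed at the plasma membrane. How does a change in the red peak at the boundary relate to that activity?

Roughly, added membrane actin equals DAAM1 delivered multiplied by assembly per delivered molecule. Intact actin restricts this fusion's movement, so rapamycin alone leaves the first factor near zero throughout the movie. A flat peak then says nothing about the second.

Delivery therefore comes first: apply 500 nM latrunculin A with 1 µM rapamycin until DAAM1 reaches the membrane, typically 15–20 minutes. Assembly requires removing latrunculin, so wash into 1 µM rapamycin and image immediately. Because regrowth includes ordinary recovery, repeat the pulse and washout without rapamycin, and attribute the excess membrane actin to recruitment.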